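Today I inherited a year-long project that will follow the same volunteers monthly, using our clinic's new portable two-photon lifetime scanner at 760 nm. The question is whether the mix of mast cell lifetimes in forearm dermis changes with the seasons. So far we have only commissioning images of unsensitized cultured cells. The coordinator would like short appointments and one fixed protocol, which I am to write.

The appointment length has to follow from the faintest cells I need to count. Our culture images would tell me those are the short-lifetime ones, but living skin reverses the order. There I should expect short-lifetime cells to be around 2.5 to 2.7 times brighter. If I budget for them, I will undercount the long group, and small changes in signal between visits could pass for a seasonal effect.

First I need a fair pilot. I will look around capillary loops at 80–120 µm for granular cells roughly 10 µm in diameter, deliberately checking holes in the collagen second-harmonic image for dim, round ones.

Next I will fit each decay with two exponentials and weight the lifetimes by their amplitudes: τm = (a1τ1 + a2τ2)/(a1 + a2). Above 1,000 ps and below 800 ps will do as starting groups until I see our histogram. In allergic volunteers, the long group may center slightly below 1,000 ps. Anything near 1,600 ps could be elastin. Dendritic cells and some macrophages overlap too, so I must check size, outline and granules, and accept some errors.

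Then comes the decision that matters most. With both groups measured at matched depths and one safe power, I will set exposure to pilot time × required photons / pilot photons, taking binned counts from the long group. If five seconds gave half of what I need, I would use ten. The threshold must keep those cells as well. I cannot borrow photons/mW from another power, because signal goes as power squared.

Each season I will reimage a few fields for longer with a lower threshold. Any rise in the long-lifetime fraction warns me that cells are slipping through.

The ratio has only been established on one instrument, so I will measure it on ours, including in darker skin. My report will describe lifetime groups, because these images cannot establish degranulation.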